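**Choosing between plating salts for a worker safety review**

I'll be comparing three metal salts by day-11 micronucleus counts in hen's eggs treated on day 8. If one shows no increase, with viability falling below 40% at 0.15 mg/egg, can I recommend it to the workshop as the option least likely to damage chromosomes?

Retest that salt with one dose on day 9, sampling on day 11, before recommending it. First find the range again, raising the dose as far as 40% viability allows.

Strong toxicity under about 1 mg/egg can accompany a false negative. Day-8 treatment sometimes misses potassium dichromate, whereas day-9 eggs tolerate about double the amount and respond dose-dependently. That improvement hangs on a lone experiment and is unproven for other salts. Even so, toxicity alone cannot clear yours, so enter it as unresolved until the retest is done.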